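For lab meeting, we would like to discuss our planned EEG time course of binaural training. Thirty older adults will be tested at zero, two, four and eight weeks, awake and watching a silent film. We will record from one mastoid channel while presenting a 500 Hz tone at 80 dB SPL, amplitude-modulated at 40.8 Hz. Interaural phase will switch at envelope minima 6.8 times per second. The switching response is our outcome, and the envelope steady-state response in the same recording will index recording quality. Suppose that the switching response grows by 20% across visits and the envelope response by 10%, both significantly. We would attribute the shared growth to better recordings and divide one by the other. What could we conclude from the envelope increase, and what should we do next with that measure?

Dividing would leave about 9% growth, since 1.20/1.10 ≈ 1.09. That figure is meaningful only if recording changes scale both responses equally and training leaves the envelope measure untouched.

Better electrode contact mainly lowers noise rather than enlarging a response, and lower noise can even shrink amplitude estimates by reducing their upward bias. Electrode position could scale both responses, but has no obvious reason to drift consistently across thirty people. Sleep is excluded, although the film does not fix alertness, which affects responses near 40 Hz. Training could also strengthen envelope following itself.

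A more direct problem is that 6 × 6.8 = 40.8. The switching response repeats without being sinusoidal, so any sixth harmonic falls exactly on the envelope frequency. Switching at envelope minima avoids clicks but does not prevent neural harmonics, and longer averaging cannot separate identical frequencies. Each switch may also briefly disturb the ongoing envelope response.

Could that contribution be too small to matter? If it grew by 20%, it would have to supply roughly half the measured amplitude, in phase, to explain the whole increase, since 0.5 × 20% = 10%. That seems large for a sixth harmonic, but a partial contribution is plausible. Division could therefore remove some of the effect under study.

The increase would establish only that activity at 40.8 Hz grew during this stimulus. It would not demonstrate better recordings. That limitation is firm, while the actual cause remains uncertain.

The plan should be to report the switching response undivided, judge quality from noise in neighboring nonharmonic frequency bins, and measure the envelope response as a separate outcome in interleaved blocks without switches at every visit. Growth confined to switching blocks would implicate switch-related activity, whereas equal growth in both would indicate a more general change, which could still be neural.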